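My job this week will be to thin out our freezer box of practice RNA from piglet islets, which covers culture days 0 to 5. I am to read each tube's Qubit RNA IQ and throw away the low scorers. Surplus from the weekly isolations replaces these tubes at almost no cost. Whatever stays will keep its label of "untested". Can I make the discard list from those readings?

Piglet islets and IQ together make me pause. RNA from the day of isolation and the day after is usually badly degraded, and IQ can still give it an acceptable score. On limited evidence, those samples then amplify late or cannot be quantified. The harm comes when someone takes a good score as permission to run RT-qPCR and reads the weak signal as low expression.

Does anything get that permission from me? It doesn't. My only action is to discard, and the tubes I keep remain marked as untested. A tube in the bin cannot distort an expression result. If I happen to throw away a usable one, the next isolation replaces it. Running electrophoresis to confirm each rejection would cost more than the mistake it might prevent.

So the ordinary routine will do.

First, I'll check the tubes against the inventory and thaw them on ice, using RNase-free tips and tubes throughout.

Second, I'll prepare the IQ working solution and run the standards according to the kit instructions.

Third, I'll read each sample with an RNA input inside the kit's stated range, repeating any reading that returns an error.

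Fourth, I'll list the tubes that fall below the lab's usual mark, with their identifiers and scores, and dispose of them.

Fifth, I'll return the others to the freezer with their labels unchanged and note how many replacements we need.

Some degraded tubes may well survive this clear-out, particularly from the earliest days. That is acceptable, because I am making no claim about what stays. I'll draw up the discard list from IQ alone.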